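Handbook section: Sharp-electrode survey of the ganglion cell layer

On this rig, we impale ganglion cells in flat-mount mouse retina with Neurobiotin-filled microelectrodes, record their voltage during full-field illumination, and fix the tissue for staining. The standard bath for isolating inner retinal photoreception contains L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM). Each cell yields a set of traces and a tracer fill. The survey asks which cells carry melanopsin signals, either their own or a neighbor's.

Add 1 μM ACET to the standard bath before scoring any response as melanopsin-driven. ACET blocks GluK1-containing kainate receptors, which carry cone input to OFF bipolar cells and may remain partly active in 40 μM DNQX. Without it, a cell can hyperpolarize for the whole step and burst when the light ends.

1. Record in plain medium, then in L-AP4. Include apparent ON cells, because removing ON drive can expose OFF input and reverse the response.
2. Add D-AP5 and DNQX and record again. Continue even if the transients vanish, since a sustained component can outlast them.
3. Add ACET and repeat. Only now should you expect a nearly flat trace from a cell without melanopsin drive.
4. In every solution, give steps of about 15 seconds at roughly 11 to 13.5 log photons/cm²/s. This range straddles the melanopsin threshold of about 12.
5. Subtract baseline from the voltage in the last five seconds, following the lower envelope so that spikes do not bias the value. Inspect the period after offset separately, because bursts fall outside this window.
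6. Keep some preparations in the three-drug bath for the same total time. Slow wash-in could otherwise pass for an ACET effect.
7. Score a hyperpolarization as probable OFF leakage if it varies little with intensity and ACET largely removes it. Melanopsin depolarization builds slowly, grows with intensity, decays over many seconds and survives ACET.
8. Examine melanopsin staining and tracer coupling, which help distinguish intrinsic from relayed signals.

Support for this leakage is limited to one bistratified cell type, the receptor location is inferred, and findings vary among labs. Use steps 2 and 3 to establish whether it occurs here. A quiet multielectrode array cannot substitute for that check, because population spiking can miss a small hyperpolarization.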